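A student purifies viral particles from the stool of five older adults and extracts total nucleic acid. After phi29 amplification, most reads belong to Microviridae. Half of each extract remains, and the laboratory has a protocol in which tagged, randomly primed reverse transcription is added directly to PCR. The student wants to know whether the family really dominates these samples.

1. Most people would first try the protocol without phi29. What should they expect?

Microviridae may be just as dominant. Outcomes are inconsistent between laboratories, so check with paired aliquots.

2. How could these genomes amplify without second-strand synthesis beforehand?

Reverse transcriptase copies their single-stranded DNA, and residual tagged primer probably primes the return strand during PCR.

3. What would answer the student's question?

Compare Microviridae and double-stranded phage copies by quantitative PCR on the unamplified remainder. Swapping amplification methods cannot decide it, because both may overrepresent single-stranded genomes.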